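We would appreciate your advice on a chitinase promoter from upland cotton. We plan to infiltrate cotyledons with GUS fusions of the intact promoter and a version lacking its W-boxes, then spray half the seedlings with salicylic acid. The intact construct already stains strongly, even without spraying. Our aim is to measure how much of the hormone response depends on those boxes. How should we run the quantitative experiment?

Deliver both constructs in EHA105 with 0.01% Tween 20, and leave out Silwet L-77. Your unsprayed staining may mean that inoculation is already activating the promoter, leaving little room for a hormone response.

It is tempting to choose the brightest conditions. LBA4404 yields on the order of four times as much GUS as EHA105 and ten times as much as GV3101, which makes it the first choice when signal is scarce. But both LBA4404 and Silwet stimulate wound-responsive genes, so you could mistake an infection effect for normal W-box function. Tween improves expression with little apparent added stress.

Inoculate at least three seedlings per construct and spray treatment, keeping handling identical. Subtract an EHA105 promoterless control from the protein-normalized rates, then compare the salicylic acid to mock ratios of the two promoters.

EHA105 still causes some stress, and the evidence behind this compromise is sparse. Check your own plants by measuring GhWRKY40 relative to GhUBQ7 in inoculated, unsprayed seedlings and untreated ones, calculating induction as 2^(−ΔΔCt).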